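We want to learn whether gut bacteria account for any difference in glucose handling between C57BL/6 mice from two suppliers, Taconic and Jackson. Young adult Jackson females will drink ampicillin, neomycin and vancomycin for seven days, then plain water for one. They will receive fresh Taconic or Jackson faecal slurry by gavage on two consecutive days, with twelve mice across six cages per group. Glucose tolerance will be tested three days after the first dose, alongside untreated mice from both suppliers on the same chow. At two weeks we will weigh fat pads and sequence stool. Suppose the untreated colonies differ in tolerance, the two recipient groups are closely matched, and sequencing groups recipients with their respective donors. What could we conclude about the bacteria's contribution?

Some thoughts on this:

Matching glucose tolerance in the recipients would count against a bacterial contribution only if the donor communities had been given a fair chance to act. Failed transfer is one obvious concern, but recipients clustering with their donors makes gross failure unlikely. Cage effects are another, since cage mates share microbes. Six cages per group provide real replication, however, so this limits sensitivity to small effects without invalidating the comparison. The common chow also removes current diet as an explanation for the colony difference.

Timing is more troublesome. Tolerance is measured three days after the first gavage, two after the second, and only four after antibiotics end. Sequencing comes about eleven days later, so it shows what eventually established and cannot show what was present during the test. At day three, the communities are probably still expanding and reorganising. Even where colonisation is quick, effects that run through intestinal immunity, inflammation or fat accumulation can take weeks to develop. The untreated colonies have carried their bacteria since birth, so their difference shows that the assay works without showing that three days is enough.

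Both recipient groups are also recovering from the same antibiotics. Depleting gut bacteria alters bile acids, fermentation products and gut hormones, and often improves glucose tolerance in mice. That shared disturbance could hold the groups together whichever slurry they received. Fat pad weights at two weeks cannot fill the gap, because glucose handling can change without any change in fat mass.

The result would show only that donor source made no detectable difference to tolerance at day three. It would neither exclude a bacterial contribution nor establish a genetic cause, and the risk of a false negative is substantial, although a later difference is not assured. Repeat the tolerance test at around four weeks, moving the fat pad collection after it, and sequence stool collected at that same time.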